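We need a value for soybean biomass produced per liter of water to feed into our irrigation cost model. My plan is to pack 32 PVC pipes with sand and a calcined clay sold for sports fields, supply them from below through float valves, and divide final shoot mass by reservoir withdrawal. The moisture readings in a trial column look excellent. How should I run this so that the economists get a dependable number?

Shoot mass and water use in these columns can reflect the materials as well as the water supply. Soybean may be stunted and shallow-rooted in bare PVC, and your model would inherit any resulting bias. Line every pipe, borders included, with polyethylene tubing left open below. Beforehand, grow plants to maturity in that exact clay, because some products wick nicely yet spot leaves or kill plants. Support for lining comes from just one soybean system, so check it, if you wish, by comparing shoots and rooting depth in replicated pipes with and without liners.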